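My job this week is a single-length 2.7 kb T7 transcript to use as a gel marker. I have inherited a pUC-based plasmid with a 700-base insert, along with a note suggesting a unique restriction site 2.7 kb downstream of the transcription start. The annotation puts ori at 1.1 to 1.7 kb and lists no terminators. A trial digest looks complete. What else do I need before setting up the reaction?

I need a longer insert. The suggested cut sends T7 polymerase through the pUC origin, where about half the transcripts can end despite the lack of an annotated terminator. Even a perfect digest leaves that sequence in the way.

The origin's near edge limits this plasmid to 1.1 kb, leaving me 1.6 kb short. I will clone in 1.8 kb of origin-free DNA downstream of the promoter, moving that edge to 2.9 kb. Then I will end the template at 2.7 kb with a cut or reverse primer, and confirm that it has just one T7 promoter.

The added DNA might stop the enzyme too, so a small, DNase-treated reaction goes on a denaturing gel first. I will run RNA from the old design alongside it, because the effect is not established for every orientation or condition. A band between 1.1 and 1.7 kb would point to the origin. If cloning proves impossible, I will gel-purify the 2.7 kb RNA and allow for the lower yield.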